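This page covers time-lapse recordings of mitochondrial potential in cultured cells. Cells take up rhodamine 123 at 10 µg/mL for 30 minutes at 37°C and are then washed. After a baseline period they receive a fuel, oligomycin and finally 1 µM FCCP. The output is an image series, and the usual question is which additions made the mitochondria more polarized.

1. Resolve the organelles, for example at 60×, NA 1.4 and 0.2 µm per pixel. Cell averages are dominated by mitochondria, which oligomycin can dim without any gain in potential.
2. Apply a spatial high-pass filter. This keeps mitochondria and discards diffuse light.
3. Project the filtered series by maximum over time, and outline empty areas inside nuclei. Mitochondria move, so one frame cannot prove that an area stays clear.
4. Measure these areas in the unfiltered images, subtract background and divide by baseline. Nuclear dye follows cytosolic dye, which falls as mitochondria hyperpolarize.
5. Confirm a nuclear rise with FCCP, which shows that the area reports released dye.
6. Overlay the nuclear, filtered mitochondrial and whole-cell traces. This is the deciding check, because a decline confined to the last two is no evidence of hyperpolarization, however often it repeats.
7. Run this comparison for each new cell type. The artifact is established in insulinoma lines, and evidence elsewhere is thin.
8. Report responses as semiquantitative, since mitochondrial content and initial potential affect their size.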